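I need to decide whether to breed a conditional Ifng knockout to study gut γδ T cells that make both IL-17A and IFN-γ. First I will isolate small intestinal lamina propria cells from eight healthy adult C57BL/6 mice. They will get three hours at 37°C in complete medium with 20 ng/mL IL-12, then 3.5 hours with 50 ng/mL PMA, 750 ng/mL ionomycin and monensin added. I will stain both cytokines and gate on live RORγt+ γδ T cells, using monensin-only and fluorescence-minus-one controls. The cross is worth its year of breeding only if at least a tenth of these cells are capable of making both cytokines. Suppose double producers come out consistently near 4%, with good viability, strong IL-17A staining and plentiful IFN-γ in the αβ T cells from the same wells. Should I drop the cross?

Four percent is well short of ten, and if it holds across eight mice, more animals are unlikely to close the gap. Good viability argues against a damaged preparation. Strong IL-17A shows that the γδ cells responded to stimulation and that monensin retained their cytokine, while IFN-γ in the αβ cells shows that the stain works. With fluorescence-minus-one controls, I doubt that a misplaced gate hides over half the double producers. I believe the number for these conditions.

My threshold, though, concerns what the cells are capable of making. Would this stimulation bring out that capacity? The αβ cells cannot tell me, because gut effector and memory cells can make IFN-γ with PMA and ionomycin alone. They would look positive even if the IL-12 had done nothing. The IL-17A signal does not require IL-12 either. So none of my controls shows that the priming worked in the cells I care about.

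That gap matters for RORγt+ cells from healthy mice. In type 17 lymphocytes, IFN-γ production often depends on inflammatory cytokines acting together and over time. IL-12 is much more effective with IL-18, and IL-1β with IL-23 can also push these cells toward making both cytokines. PMA and ionomycin bypass the antigen receptor but do not replace all those signals. If a fifth of the cells could become double producers, a few hours of IL-12 alone might still reveal only the 4% already poised to do so. I would get the same low answer in every mouse and abandon a cross that met my criterion.

I cannot tell whether stronger priming will reach ten percent, but finding out takes days, against a year of breeding. I will hold the decision for one more experiment, splitting preparations between the present protocol and overnight priming with IL-12 plus IL-18 or IL-1β plus IL-23. I will count live gated cells so that selective death does not masquerade as induction. If either condition reproducibly reaches a tenth, I will breed, and otherwise I will drop the cross.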